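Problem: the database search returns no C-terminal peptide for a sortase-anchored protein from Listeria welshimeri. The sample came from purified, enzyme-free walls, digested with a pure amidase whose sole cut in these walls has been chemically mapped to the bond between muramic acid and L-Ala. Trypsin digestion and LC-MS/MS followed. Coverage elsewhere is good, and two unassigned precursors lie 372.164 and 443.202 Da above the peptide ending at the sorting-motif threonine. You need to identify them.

The search probably failed because it did not allow for an attached wall stem. Build the candidates from the enzyme's known cut.

That approach can mislead when a lysin is called an amidase only from homology, or when intact cells bring their own hydrolases. Stems may then lose L-Ala, and a shortened tetrapeptide passes for an ordinary tripeptide. Here the digest contains a single wall-cleaving activity with a mapped cut, so stems beginning with L-Ala are the right expectation.

1. End the protein's sequence at the sorting-motif threonine in your search database, because sortase removes everything after it.

2. Calculate the additions using 71.0371 Da for Ala, 129.0426 for Glu, 172.0848 for meso-diaminopimelate (mDAP) and 57.0215 for Gly, if the wall contains it. Include cross-linked dimers and any modifications known for this wall.

3. Repeat the search. Assign 372.164 Da to the tripeptide covering positions 1 to 3, and 443.202 Da to the tetrapeptide that also carries D-Ala. Their 71.037 Da spacing reflects the fourth residue.

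4. Inspect the fragments as you would for any identification. Both stems should lose 71.037 Da for the first alanine and 200.080 Da for alanine with glutamate. The tetrapeptide can also lose its C-terminal alanine as 89.048 Da. Use several agreeing ions that the protein's own residues cannot account for.

5. Locate the attachment. Look for y ions that contain the threonine and carry only an extra 172.085 Da, which identify mDAP as the linking residue.

6. Review neighboring signals, since related forms may coelute. A species about 18 Da heavier that readily sheds that mass may be a water adduct.

Report the anchors as a tripeptide and a tetrapeptide, both beginning with L-Ala. State that the D and L configurations come from known wall chemistry, since these spectra do not measure them.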